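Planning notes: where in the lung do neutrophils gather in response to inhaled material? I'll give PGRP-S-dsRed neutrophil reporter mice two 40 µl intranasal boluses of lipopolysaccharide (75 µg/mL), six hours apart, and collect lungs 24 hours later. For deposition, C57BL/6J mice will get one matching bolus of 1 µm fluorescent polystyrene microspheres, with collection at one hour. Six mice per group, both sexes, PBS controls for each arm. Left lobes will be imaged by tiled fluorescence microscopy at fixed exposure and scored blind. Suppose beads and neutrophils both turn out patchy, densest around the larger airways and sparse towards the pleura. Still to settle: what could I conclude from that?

A neutrophil passing through the lung responds to local chemokines and activated endothelium, so its destination depends largely on where the lipopolysaccharide landed. That material arrives as 40 µl of liquid, a sizeable fraction of a roughly 150–200 µl breath. Within seconds to minutes, the aspirated portion moves as plugs and films down some branches, flooding nearby alveoli and missing others. Over the following hours, exposed epithelium and macrophages recruit neutrophils into those patches. A neutrophil passing beneath the pleura may simply receive little signal.

This effect is large enough to generate the whole pattern, since a fine aerosol would reach ventilated peripheral regions much more evenly. The beads share the same liquid delivery, so their agreement cannot exclude it, and PBS controls cannot either. The different collection times matter less, because beads at one hour reasonably mark initial delivery, while recruitment remains strong at 24 hours.

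The supportable conclusion is that intranasal boluses produce patchy, central deposition and a broadly similar neutrophil distribution, probably because recruitment follows local dose. This does not establish where neutrophils gather after natural inhalation, or that larger airways are especially responsive. That question requires aerosolised lipopolysaccharide and beads, ideally with tracer and neutrophils mapped in the same lungs.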